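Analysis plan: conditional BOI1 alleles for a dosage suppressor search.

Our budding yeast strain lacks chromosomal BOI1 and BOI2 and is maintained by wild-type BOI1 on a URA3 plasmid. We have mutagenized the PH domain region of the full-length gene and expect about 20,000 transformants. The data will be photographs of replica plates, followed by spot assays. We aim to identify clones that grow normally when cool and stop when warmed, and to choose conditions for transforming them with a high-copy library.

The primary endpoint will be growth at 26°C with failure at 35°C. Growth at 37°C will not exclude a clone. Full-length boi1 mutants can recover there, so a standard 37°C screen would misclassify them, and hotter plates cannot be relied on to find them. Increased PI(4,5)P2 supporting the weakened domain is the suspected, unproven explanation.

The library will be carried on a centromeric plasmid, because integration has not yielded such alleles. After 5-FOA counterselection at 26°C, replicas will be incubated at 26, 33, 35 and 37°C on shelves with logged temperatures and scored at two days. We expect only a handful of hits.

Candidates will be serially diluted beside the parent at all four temperatures, which will also show whether recovery occurs in our background. Acceptance requires wild-type rescue, sequencing and reproduction of the phenotype on a rebuilt centromeric plasmid. Any altered construct will be profiled again.

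Suppressors will be selected at each allele's verified temperature, with high-copy CDC42 as a candidate positive control. Batches in which empty-vector controls grow will be repeated, since upward drift can imitate suppression.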